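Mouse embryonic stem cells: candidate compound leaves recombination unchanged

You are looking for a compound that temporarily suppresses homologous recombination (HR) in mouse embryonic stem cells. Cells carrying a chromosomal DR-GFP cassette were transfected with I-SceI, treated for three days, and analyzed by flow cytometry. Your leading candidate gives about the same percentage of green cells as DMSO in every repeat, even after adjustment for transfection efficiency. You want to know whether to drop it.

Before dropping it, find out whether it turns cells green without I-SceI. A compound that adds background fluorescence can replace the signal lost through inhibition, leaving the total unchanged. Repeats reproduce that error, and transfection normalization leaves it in place.

1. Set up DMSO and compound, each with and without I-SceI, at the original dose and duration. Do this for every candidate and reporter line.

2. Read the no-nuclease pair first. If they match, your original comparison is reasonable. If the compound adds an appreciable fraction of the I-SceI-induced signal, label the result confounded and continue below. Subtracting each treatment's background is only approximate, since the signals may not add.

3. Linearize a non-replicating HR reporter plasmid in vitro. Reporters in other colors can measure microhomology-mediated and non-homologous end joining (MMEJ and NHEJ) alongside it. Choose colors distinct from GFP, or use parental cells.

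4. Pretreat for about two hours, then transfect the cut plasmids with a transfection marker. For each treatment, transfect parallel wells with intact reporters to correct for effects on expression.

5. Run flow cytometry at 24 hours, and confirm that the cell cycle has not shifted.

6. Calculate F = (reporter-positive count × mean reporter intensity)/(marker-positive count × mean marker intensity). Percent repair is 100 × F(cut)/F(intact). Compare compound with DMSO.

7. Validate the panel. DNA-PKcs inhibition should sharply reduce NHEJ and raise HR and MMEJ, while polymerase theta inhibition should lower MMEJ. Neither control reveals background from your candidate.

Evidence for this artifact is limited to one drug in a different reporter line, so let step 2 decide whether it applies. Plasmids lack native chromatin and replication, and the exposure is shorter. Reduced plasmid repair would justify keeping the candidate, but would not prove inhibition at chromosomal breaks.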